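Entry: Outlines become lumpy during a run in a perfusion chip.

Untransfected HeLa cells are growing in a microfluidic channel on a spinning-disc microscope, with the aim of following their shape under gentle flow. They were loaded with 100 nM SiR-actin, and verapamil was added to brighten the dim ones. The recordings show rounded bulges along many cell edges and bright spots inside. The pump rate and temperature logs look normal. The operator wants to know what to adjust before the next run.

Likely cause: Suspect the stain before the flow. SiR-actin binds filaments tightly and stabilises them. In HeLa cells, even 100 nM can cause aggregates and blebs over six hours, and with verapamil, blebs can appear within an hour. Blebs lengthen the outline, so they should lower circularity (4π × area / perimeter²) and could pass for a response to flow. Cutting the dose to 30 nM leaves staining weak after two hours.

Remedy:

1. Start with fresh cells and change to SiR-XActin. This is the most important step. It is a different compound that binds roughly 100 times more weakly and disturbs actin less.
2. Add it to the medium at 0.5–1 µM, starting at 1 µM for dividing HeLa cells.
3. Leave out verapamil.
4. Incubate for about two hours at 37°C.
5. Image without washing, and put the same concentration in every reservoir feeding the chip. Plain medium quickly rinses the signal away, whereas it can last over a day with the probe present.

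Confirming the fix: Run a pilot as long as loading and imaging together, alongside a solvent-only channel at the same flow rate. Choose the lowest dose that outlines most cells visible in transmitted light. Compare blebbing and circularity between the channels in transmitted light, then inspect the fluorescence for aggregates and thickened fibres. Brief blebbing at the poles in anaphase is normal. Blebbing throughout mitotic rounding, or in many interphase cells, suggests an artefact. Do not rely on normal division timing, because shape can be distorted without a clear delay.

Cautions: The evidence comes from the probe's developers and is mostly qualitative for shape, so your own control matters. Other cell types may respond differently, and XActin carrying MaP500 or MaP555 may still stain better with verapamil.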